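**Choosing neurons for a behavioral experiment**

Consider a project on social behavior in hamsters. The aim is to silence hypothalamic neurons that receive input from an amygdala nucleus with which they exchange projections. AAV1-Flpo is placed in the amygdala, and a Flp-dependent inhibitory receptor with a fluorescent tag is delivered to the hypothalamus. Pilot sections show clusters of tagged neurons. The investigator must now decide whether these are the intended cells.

Tagged cells may instead project to the amygdala, because AAV1 also moves retrogradely. Relative projection strength cannot settle which route dominates. In separate animals, label amygdala terminals and inject a conventional retrograde tracer at the same amygdala site. Find hypothalamic subdivisions where these patterns disagree, then compare each animal's tagged-cell distribution across equal areas. Resemblance to the tracer suggests retrograde labeling, whereas a strong shift toward the terminals supports putative recipients. Matching reference patterns leave the question open. Laboratories report mixed outcomes, so check your own pathway before silencing.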